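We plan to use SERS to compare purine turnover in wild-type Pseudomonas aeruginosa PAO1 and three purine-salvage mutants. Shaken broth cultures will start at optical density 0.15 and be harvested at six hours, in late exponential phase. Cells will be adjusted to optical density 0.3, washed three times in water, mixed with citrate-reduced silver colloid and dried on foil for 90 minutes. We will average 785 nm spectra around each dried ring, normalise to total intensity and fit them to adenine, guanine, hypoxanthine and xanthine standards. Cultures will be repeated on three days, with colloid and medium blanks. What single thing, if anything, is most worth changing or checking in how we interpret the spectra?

Fitting four purine standards works when purines account for nearly the whole spectrum. For many washed bacteria at 785 nm they do, because cells starved in water release nucleotide breakdown products that adsorb strongly to silver. The readout is therefore purine release under starvation, which is a reasonable way to compare salvage mutants handled identically.

Several possible distortions are already covered. Adjusting the optical density limits differences in biomass, averaging around the ring reduces hotspot variation, and the blanks reveal citrate and broth bands. The purines differ in affinity for silver, so fitted weights are not concentrations, but they can still show shifts between strains.

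What remains is whether this organism puts anything else on the silver. By late exponential phase, PAO1 is typically dense enough for quorum sensing to switch on pyocyanin production. Pyocyanin absorbs broadly in the red, gains additional enhancement at 785 nm and is detectable by SERS at very low concentrations. Three washes should remove most of what accumulated in the broth, but live cells may release more during the 90 minutes of drying. Neither blank would show it, since neither contains cells.

Any such contribution could also vary with genotype. A mutant that grows more slowly may be less far into pigment production at six hours, and diluting it to the same optical density does not undo that. Extra pyocyanin would inflate the total intensity and depress every normalised purine signal, while its bands near 680 and 1350 cm⁻¹ could be partly misassigned to purines. The error could repeat faithfully on all three days.

The risk most worth checking is therefore that a difference in pyocyanin is read as a difference in purine turnover. A pyocyanin standard should be recorded on the same colloid and added to the fit, with the purine weights expressed relative to their own sum. If its contribution is negligible in all four strains, the original analysis stands.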